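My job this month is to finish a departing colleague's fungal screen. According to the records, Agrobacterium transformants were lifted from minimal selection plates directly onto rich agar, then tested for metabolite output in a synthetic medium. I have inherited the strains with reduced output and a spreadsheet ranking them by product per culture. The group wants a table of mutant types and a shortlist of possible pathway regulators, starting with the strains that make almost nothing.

Above all, I need to see whether each purified hit grows by itself on minimal medium. Nothing in these records shows that. The original colonies sat among bacteria and untransformed hyphae, which might have fed them. I have no proof of such feeding, but I can test the strains directly.

Even a few dependent strains would matter. Their share of my hits is their frequency in the collection, times their chance of scoring, divided by the overall hit rate. A starving strain almost always scores, so a 2% hit rate would concentrate them about fiftyfold. They could well sit at the top of the spreadsheet.

I will start with single-spore isolates on rich agar, verify that no bacteria remain, and wash the spores so that nutrients do not travel with them. Equal numbers will go onto rich medium, selection medium without antibiotics, and screening medium. I must include the parent and keep the strains apart, or I could recreate the feeding myself. After about a week I will score both diameter and density, because a wide colony can be very thin.

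Alongside those plates, I will offer sucrose, glycerol, ethanol and organic acids individually as carbon sources in minimal medium. That gives me provisional categories. Good growth only on rich medium means a candidate auxotroph, failure on certain carbon sources suggests a utilization problem, and poor growth throughout suggests a general defect.

Candidates will get pools of amino acids, vitamins or nucleobases, followed by the individual components of any pool that works. I will also swap nitrate for ammonium to check assimilation. I should not infer a biosynthetic gene from weak growth, since peroxisome defects can mimic it.

Finally, I will weigh biomass under screening conditions and ask whether supplementation brings back growth and product together. My table will give counts for every class. Low producers that grow normally will head the shortlist, pending complementation or independent deletion.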